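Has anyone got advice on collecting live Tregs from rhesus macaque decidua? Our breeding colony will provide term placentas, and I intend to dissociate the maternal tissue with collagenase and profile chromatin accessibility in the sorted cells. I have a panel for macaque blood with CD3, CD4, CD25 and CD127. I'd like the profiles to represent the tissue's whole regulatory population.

The natural first move is to reuse your blood template and collect CD25-high CD127-low cells. In humans, that leaves out some Tregs from collagenase-digested term decidua, because they express CD127 above the gate's limit. Reanalysing the collected fraction cannot expose this, as the missing cells never reach it.

For that human tissue, CD25-high CD26-low is a usable Treg gate, paired with CD25-low/intermediate for conventional cells. Results aren't uniform across labs, and the approach isn't established for macaques, so treat it as a candidate to test in your animals.

Using antibodies that recognise the rhesus proteins, add CD26 to your panel and stain a spare portion of digest. Follow with fixation and staining for FOXP3 and Helios. Count all CD4+ cells positive for both, then apply the CD127-low and CD26-low gates separately with a matching CD25-high cutoff. The proportion of those reference cells that each gate retains is its recovery. The proportion of the gate that they make up is its purity.

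As you want the whole population represented, go with the gate that recovers more at a purity your profiling can tolerate.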